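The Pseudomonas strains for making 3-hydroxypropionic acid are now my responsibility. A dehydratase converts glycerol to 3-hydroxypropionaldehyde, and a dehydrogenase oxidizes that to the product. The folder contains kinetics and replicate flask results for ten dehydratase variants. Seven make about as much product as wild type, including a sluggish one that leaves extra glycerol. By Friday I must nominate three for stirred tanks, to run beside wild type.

Before crossing off the sluggish one, I should consider what this enzyme releases. That aldehyde is harmful to cells. A tank may drive its formation beyond what the dehydrogenase can clear, even though the flasks looked healthy. Damaged cells would also leave glycerol behind, so residual glycerol cannot tell me that faster is better.

I need a range of activities. First I'll confirm that the seven grow normally and that their titers are comparable given the scatter. Then I'll compute v = kcat × S/(Km + S) over likely glycerol levels, normalize to wild type, and cross-check with kcat/Km.

The least active one that passes gets nominated first, since a conventional ranking would never test it. Next comes the top flask producer, followed by whichever best fills the largest hole in the range.

I'll request time courses for product, glycerol, cell density and, if feasible, aldehyde. This is a bet on modest evidence. If the slow strain grows and converts better, I'll see whether weaker wild-type expression does likewise, then repeat the run and try fed-batch before ordering more mutants.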